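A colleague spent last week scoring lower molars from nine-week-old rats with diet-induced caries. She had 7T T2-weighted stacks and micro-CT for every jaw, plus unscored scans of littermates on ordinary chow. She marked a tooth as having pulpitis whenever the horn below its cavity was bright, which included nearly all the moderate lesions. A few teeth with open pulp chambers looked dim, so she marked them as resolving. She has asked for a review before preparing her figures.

Calling a bright horn edema is the natural first move, but that rule would also diagnose almost every sound littermate. Horns at this age are normally bright without inflammatory cells. She should open the control scans first and map how far their brightness reaches.

Next, she should group lesions by micro-CT depth into middle-third, inner-third and exposed, then rescore across neighboring slices. Signal limited to the horn cannot be told from normal, even if sparse inflammation is present. Signal reaching further into the coronal pulp suggests that inflammation is spreading, usually under inner-third lesions. Ranking by peak brightness will not help, because the area grows without a detectable rise in the peak.

The "resolving" labels should go. Focal darkness around an exposure points to the most severe inflammation.

The accuracy of this scoring is unknown, so she should confirm that held-out sound teeth come out negative and stain matched sections for CD43 and CD68. Positive cells should follow the widened bright areas and crowd the dark zones. Any claim about early pulpitis must rest on histology.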